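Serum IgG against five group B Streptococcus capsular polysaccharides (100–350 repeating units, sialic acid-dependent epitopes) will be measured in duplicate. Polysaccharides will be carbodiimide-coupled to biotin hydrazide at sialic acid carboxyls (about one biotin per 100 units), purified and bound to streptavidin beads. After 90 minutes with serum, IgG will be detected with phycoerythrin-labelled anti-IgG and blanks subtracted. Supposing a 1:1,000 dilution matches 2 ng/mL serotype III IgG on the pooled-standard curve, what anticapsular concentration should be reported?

Consider what one polysaccharide chain goes through before it meets an antibody. During coupling, carbodiimide activates some sialic acid carboxyls, and a few capture biotin hydrazide. Since the epitopes depend on sialic acid, this could remove the very structures you want to measure antibodies against. At one biotin per 100 units, though, a chain carries only about one to four, leaving roughly 99% of its repeats unbiotinylated. Even if each attachment disturbed an extended epitope of five or so repeats, roughly 95% of the chain would remain available. Substitution would have to be many times heavier to change recognition substantially.

Activated carboxyls that miss the hydrazide mostly hydrolyse back to their original form. Some could become N-acylureas or lactones, which the biotin count would miss, but nothing here suggests extensive damage under such light labelling. After purification, the chain hangs from streptavidin at just a few points, with long stretches free in solution. Neither that tethering nor 90 minutes in diluted serum should strip its sialic acid.

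An arriving IgG therefore finds many essentially native epitopes, binds and is held for detection. Antibodies in the pooled standard meet the same beads, so a modest loss of sites affects sample and standard alike. A meaningful bias would require your serum to favour the few altered sites much more than the pool does, which is unlikely with a polyclonal response to a repeating antigen.

Multiply 2 ng/mL by 1,000 and report 2 µg/mL of serotype III anticapsular IgG in the undiluted serum, relative to the pooled standard. The other four serotypes should each be read from their own curves.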